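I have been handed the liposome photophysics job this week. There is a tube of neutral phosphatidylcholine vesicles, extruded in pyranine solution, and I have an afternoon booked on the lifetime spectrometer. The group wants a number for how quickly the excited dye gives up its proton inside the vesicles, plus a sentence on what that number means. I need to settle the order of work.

I must remove the outside dye first, by gel filtration just before my session. Otherwise it will supply most of the light, and I will get the ordinary water rate of about 9 ns⁻¹. That would be easy to believe for such a soluble dye in a roomy compartment, yet I should expect the trapped population to be about half as fast. Inner-leaflet lipid greatly outnumbers the enclosed dye and probably interacts with it.

I will save some unfiltered sample and prepare free dye in identical buffer at identical pH. For all three, I will excite around 400 nm, collect at 460 nm, and fit the initial drop with the instrument response. My opening guess for the filtered sample is 5 ns⁻¹, free to move between 2 and 12. If it matches the other two, I will check for escaped or residual dye.

That guess rests on sparse evidence, so my own fit takes precedence. Anisotropy and changes in salt and loading would test the explanation. I will describe the number as an effective rate for trapped dye, adding that surface questions need a lipid-anchored probe.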